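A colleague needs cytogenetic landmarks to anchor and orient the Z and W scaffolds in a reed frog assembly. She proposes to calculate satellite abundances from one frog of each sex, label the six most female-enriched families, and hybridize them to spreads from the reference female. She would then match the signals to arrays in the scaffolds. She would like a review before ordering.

Put unbiased families into the first round. Use the top-ratio family alongside two or three highly or moderately abundant ones near 1, with the most abundant under consideration. A repeat on the long arm of Z and the short arm of W would be a useful landmark, yet equal copy totals would exclude it from this plan. Autosomal copies can likewise hide unequal Z and W clusters, or lift an irrelevant polymorphism to first place. Each of these failures is documented chiefly for one family in Physalaemus ephippifer, so their frequency elsewhere is unknown.

The reference female alone is also insufficient, because a heterozygous autosomal site could pass for W. Use several frogs of each sex, including both sequenced animals, and require a repeatable Z/W difference in location or intensity before anchoring anything.

Further biased candidates should start with the most abundant in each direction. Rare families with ratios of 2 or more, or without male reads, stay listed. They provide W-exclusive probes in a fish, although frogs may differ.

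Revise the order accordingly. If an unbiased probe works or the leader is autosomal, commit a substantial part of round two to abundant families irrespective of ratio.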